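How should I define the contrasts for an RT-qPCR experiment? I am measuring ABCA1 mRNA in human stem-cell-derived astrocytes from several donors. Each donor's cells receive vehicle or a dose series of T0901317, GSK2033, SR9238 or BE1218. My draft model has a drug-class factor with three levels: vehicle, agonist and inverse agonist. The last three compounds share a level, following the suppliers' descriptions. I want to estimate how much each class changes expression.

Fit each compound separately before defining classes. Shared labels and scaffolds do not fix direction, whatever the readout. BE1218 can partially activate an astrocytoma ABCA1 reporter that its relatives GSK2033 and SR9238 suppress, although that evidence is thin and may not transfer to your astrocytes.

Using linear relative expression within each donor, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Assign classes by sign and size at your working dose, so that induction and suppression never share a level. Use SRC1 recruitment to LXRβ as corroboration.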